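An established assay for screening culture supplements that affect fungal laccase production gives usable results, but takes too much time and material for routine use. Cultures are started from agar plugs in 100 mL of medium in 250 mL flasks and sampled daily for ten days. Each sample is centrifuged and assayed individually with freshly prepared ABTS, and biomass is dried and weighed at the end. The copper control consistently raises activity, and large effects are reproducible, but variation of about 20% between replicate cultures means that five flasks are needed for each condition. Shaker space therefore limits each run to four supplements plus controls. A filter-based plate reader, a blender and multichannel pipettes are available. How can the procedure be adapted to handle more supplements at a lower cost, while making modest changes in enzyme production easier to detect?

Replace the agar plugs with blended inoculum, then scale down. Plugs are the likeliest source of the variation, and halving it to 10% would let three replicates detect smaller effects than five do now.

- Blend a young preculture in a sterile jar for two or three 10-second bursts. Inoculate one batch of medium at about 5% and keep it stirred while dispensing.

- Grow 10 to 20 mL cultures in 50 to 100 mL flasks. Humidified 24-well plates hold more conditions, provided the fungus grows evenly in them.

- Sample on three days around the known peak, taking about 100 µL each time.

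- Assay in 96-well plates, using 20 µL of sample and 180 µL of 0.5 mM ABTS in your usual buffer. Read initial rates with a 405 or 420 nm filter, diluting fast samples. Frozen single-use ABTS aliquots save daily preparation.

- Weigh biomass only when confirming hits.

First compare untreated and copper cultures in both formats, with six replicates each, to check that induction holds and variation falls. If small cultures behave poorly, keep the blended inoculum and use an intermediate volume.

Include both controls in every run and confirm hits in the original flasks. Also spike each supplement into control supernatant, since some inhibit laccase or reduce oxidized ABTS, mimicking lower production.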